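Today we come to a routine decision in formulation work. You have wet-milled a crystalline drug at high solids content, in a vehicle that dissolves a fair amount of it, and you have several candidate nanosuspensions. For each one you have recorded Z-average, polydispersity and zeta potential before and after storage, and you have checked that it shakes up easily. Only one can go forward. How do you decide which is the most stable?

Most people pick the smallest, steadiest size. But light scattering describes the nanoparticles in a diluted sample, and sparse, micron-sized needles can escape it. Zeta potential and shaking address only clumping and caking. Your finest batch may even be the most vulnerable, because small crystals dissolve more readily and feed large ones, especially when warm. So look before you rank. Examine undiluted, redispersed samples at 200× and 500×, fresh and after ten days sealed at room temperature and 40 °C. Reject any batch with needles longer than 2 µm, whatever its other numbers say.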